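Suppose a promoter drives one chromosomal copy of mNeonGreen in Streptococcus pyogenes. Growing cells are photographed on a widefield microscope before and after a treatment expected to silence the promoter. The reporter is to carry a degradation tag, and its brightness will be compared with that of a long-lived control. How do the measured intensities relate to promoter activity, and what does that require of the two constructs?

A hasty analysis could call an active promoter silent, or mistake a fading control for a fixed baseline.

Write measured brightness as I = B + F, where B is the brightness of promoterless cells and F is reporter fluorescence. After synthesis stops, a simple model gives F(t) = F₀ exp[−(k + µ)t], with loss rate k and growth rate µ.

First, F₀ must stand well clear of background noise. With the conventional ASV ssrA tag it hardly does: in one strain at least, even strongly expressing cells are almost invisible. The LDD ending keeps them visible.

Second, k must differ between reporter and control. LDD cultures lose about half their signal in three hours without translation, so k ≈ ln 2/3 ≈ 0.2 per hour. Untagged cultures lose about a sixth, giving roughly 0.06. The control must therefore be untagged, which also helps account for dilution by growth.

These are bulk rates, which single cells may not share. Choose LDD, verify that spectinomycin-blocked cells roughly halve in three hours while remaining above B, and then confirm with one real shutdown.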